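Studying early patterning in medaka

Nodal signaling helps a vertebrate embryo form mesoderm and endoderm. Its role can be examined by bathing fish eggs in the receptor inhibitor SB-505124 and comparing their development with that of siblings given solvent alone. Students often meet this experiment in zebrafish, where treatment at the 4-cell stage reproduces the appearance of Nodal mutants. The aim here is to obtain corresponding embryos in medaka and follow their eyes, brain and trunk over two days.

Withhold the inhibitor until the embryos are blastulae. At 28 °C this takes about 6–8 hours, but verify stages 10–11 under the microscope. Although earlier exposure might seem to guarantee a complete block, it has been reported to make medaka disintegrate, for unknown reasons. Add 0.75 µL of 10 mM stock per milliliter and leave it in. The resulting 7.5 µM suffices, even through the chorion, to cause somite loss, severe central nervous system defects and frequent cyclopia. This is not a proven optimum, so adjust weak responses through concentration while retaining the blastula start.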